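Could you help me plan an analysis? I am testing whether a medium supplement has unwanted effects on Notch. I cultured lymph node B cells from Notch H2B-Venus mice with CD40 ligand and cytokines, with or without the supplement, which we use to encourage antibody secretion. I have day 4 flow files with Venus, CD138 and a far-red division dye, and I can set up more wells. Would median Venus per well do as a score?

That score could make a supplement that promotes differentiation look like a Notch inhibitor. In LPS cultures, cells with more CD138 are more often Venus-low even at equal division number, so correcting for dilution is insufficient. The evidence is correlative and from one mouse line, so check it under your stimulus.

1. Within each division peak, bin cells by CD138 and calculate the Venus-low fraction.
2. Compare treatments within the same peak and bin. This matters most. If the difference disappears, a changed mix of cells could explain the well medians.
3. Measure Hes1 and Dtx1 in sorted bright and dim cells from matched bins. Other pathways regulate these genes, and Notch targets also fall in plasma cells.
4. Inspect the starting Venus histogram. In spleen, about half of marginal zone cells start dim despite high Hes1 and appear more primed to differentiate. Your cells may also start unequal.
5. Culture bright and dim founders separately. Compare background-subtracted Venus with F0/2^n, where F0 is the starting signal and n counts divisions, while that prediction exceeds background. Lower values suggest extra loss, and higher values suggest new synthesis.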